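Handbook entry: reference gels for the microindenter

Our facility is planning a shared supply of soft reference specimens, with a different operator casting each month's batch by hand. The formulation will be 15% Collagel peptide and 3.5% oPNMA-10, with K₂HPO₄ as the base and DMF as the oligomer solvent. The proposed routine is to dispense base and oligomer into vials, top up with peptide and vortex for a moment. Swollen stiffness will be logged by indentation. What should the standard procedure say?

Have every operator mix the peptide with the phosphate until clear, and add the oligomer last. The proposed routine produces weaker gels, and the indenter would record that weakness as the normal value for the material. Premixed gels reach a stiffness comparable to those made with the organic base N-methylpiperidin-3-ol (NMPO).

1. Confirm that the base is K₂HPO₄. The similarly named K₃PO₄ yields weaker gels even if the remaining steps are followed exactly.

2. Dispense 160 µL of 37.5% (w/v) aqueous peptide into a flat-bottomed glass vial, then add 40 µL of 0.87 M K₂HPO₄. This gives 30% peptide and 174 mM phosphate, twice the final concentrations. A white precipitate is normal and is no reason to discard the vial.

3. **Mix thoroughly for no less than 30 s, and keep going if any cloudiness remains.** This is the most important step. Operators differ in how vigorously they mix, so both the minimum time and a clear solution are required.

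4. Add 200 µL of 7% (w/v) oligomer in DMF and shake for 5 s. This starts cross-linking and brings the mixture to 15% peptide and 3.5% oligomer.

5. Leave the vial level and undisturbed, since indentation needs an even surface. The gel takes roughly seven minutes to reach a storage modulus of 1 kPa at 20 °C, which is about three times as long as with NMPO.

6. Dry for two days at ambient conditions and a further day at 600 mbar. Wash in phosphate-buffered saline for three days. A fixed schedule gives every batch the same drying and swelling history.

7. Record the operator, the mixing time and that the premix was clear, so that each specimen can be traced to its preparation. Indent the swollen gels and enter their stiffness as that month's reference values.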